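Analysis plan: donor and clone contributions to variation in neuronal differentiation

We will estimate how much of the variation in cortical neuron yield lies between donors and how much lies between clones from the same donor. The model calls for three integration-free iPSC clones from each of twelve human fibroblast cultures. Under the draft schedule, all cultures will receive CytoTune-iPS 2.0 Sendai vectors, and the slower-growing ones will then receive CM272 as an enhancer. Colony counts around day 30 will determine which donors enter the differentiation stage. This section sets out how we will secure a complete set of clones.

The draft schedule is amended to remove CM272 from every Sendai culture. The drug gives about three times as many colonies from human fibroblasts with inducible lentivirus, and it benefits episomal reprogramming, but adding it after Sendai transduction abolishes colony formation. Every slow-growing donor would drop out, leaving a variance estimate that describes only the faster growers. Reserve wells treated in the same way would also be empty, so they offer no protection.

We will proceed in this order:

1. Transduce all twelve cultures with Sendai, without CM272, regardless of growth rate.
2. Record colony counts and pick three clones per donor.
3. Exclude any culture accidentally given the drug after transduction, and repeat its derivation. Its empty wells will not be scored as a donor trait.
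4. Differentiate the clones and fit a model with clone nested within donor.

Any amendment that restores CM272 must also replace Sendai with episomal plasmids, with the drug added after transfection. The variance analysis will be run on clones derived with Sendai alone.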